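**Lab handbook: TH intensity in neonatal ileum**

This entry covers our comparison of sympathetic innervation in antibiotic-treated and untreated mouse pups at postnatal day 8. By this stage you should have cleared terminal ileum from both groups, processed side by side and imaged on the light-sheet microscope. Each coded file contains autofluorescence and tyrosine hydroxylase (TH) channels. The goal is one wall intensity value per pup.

1. Render the entire segment as 3D surfaces from both channels, and rotate it to find muscle edges. Peeled muscle takes the myenteric plexus along, a loss easily missed by eye or in micrographs.
2. Keep only wall containing both myenteric and submucosal plexuses, consulting slices when unsure. Missing layers mimic denervation, so discard segments with no complete wall. Dim but intact wall stays, because it may reflect biology.
3. With TH showing, follow incoming bundles from outside and delete them. Autofluorescence outlines can retain these bright structures, while intensity cutoffs can remove plexus.
4. Leave out mucosa and lumen, which can contribute nonsympathetic signal.
5. Sum the original TH intensity inside the mask and divide by its volume, so that differently sized regions are comparable.
6. Recheck masks in 3D, compare excluded fractions across groups, and repeat with altered trimming and none. Neither bias has been quantified, so check its effect in your data.
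7. Add fiber length from that mask before reporting density, since intensity also depends on TH per axon.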